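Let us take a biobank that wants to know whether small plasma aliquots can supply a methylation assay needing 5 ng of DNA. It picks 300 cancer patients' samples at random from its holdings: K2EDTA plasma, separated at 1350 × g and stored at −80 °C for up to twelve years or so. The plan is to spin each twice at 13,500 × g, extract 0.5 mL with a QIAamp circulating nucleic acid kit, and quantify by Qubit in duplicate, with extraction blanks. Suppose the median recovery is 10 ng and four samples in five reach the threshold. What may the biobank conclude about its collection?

Let's follow the DNA from the blood tube. Some is already circulating, and some can leak from leukocytes before separation. A 1350 × g spin can also leave a few cells, which rupture on freezing and release DNA that our later fast spins won't fully remove. Could that inflate the yield? It could, but 10 ng from 0.5 mL is 20 ng/mL, a plausible level in cancer patients without gross contamination. Leukocyte DNA is also real DNA that counts towards the stated input. It would matter for a requirement about tumour fraction, but here we are asking about mass.

Next come storage and extraction. DNA in EDTA plasma keeps reasonably well at −80 °C, and the kit is designed to recover short fragments. Some will be lost with the pellet or stay on the column, but we measure after those losses, so they are already in our answer. Random selection also brings in the collection's mix of storage ages.

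At the Qubit, we might worry about the kit's carrier RNA. A background of a nanogram or two could push borderline samples over the threshold, but the double-stranded DNA dye strongly favours DNA, and blanks containing the same carrier would reveal it. In 50 µL of eluate, 5 ng is 0.1 ng/µL, which the high-sensitivity assay can measure using a few microlitres. Those microlitres are consumed, so we should count what remains. Later conversion losses are normally already allowed for in a methylation assay's input requirement.

With clean blanks, the biobank may conclude that about 80% of its cancer patients' plasma samples, with a 95% interval of roughly 75–85%, yield at least 5 ng from 0.5 mL by this method. Small aliquots will therefore usually meet the input requirement, while about one in five will need more plasma. That conclusion concerns DNA quantity in these holdings, and doesn't extend to tumour content or healthy donors.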